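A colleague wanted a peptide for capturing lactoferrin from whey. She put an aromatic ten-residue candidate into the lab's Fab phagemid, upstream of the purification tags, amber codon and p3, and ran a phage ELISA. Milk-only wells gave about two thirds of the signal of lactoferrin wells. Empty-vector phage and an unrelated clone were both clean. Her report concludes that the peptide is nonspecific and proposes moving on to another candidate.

Most people would follow up with stronger blocking and a few decoy proteins. Neither would settle this, because both leave the fusion unchanged. A short aromatic peptide can bind blocked wells when attached to a long tagged linker, yet be selective without it. Her clean controls show only that the vector is not sticky alone.

The rejection should wait for one more construct. She should use inverse PCR to delete the tags and amber codon, leaving signal peptide, candidate, three alanines and p3. Anti-phage detection will still work. She should then dilute the old and new phage from equal virion concentrations across lactoferrin and milk-only wells, alongside peptide-free phage from each vector.

If milk binding drops and lactoferrin binding survives, she should adopt the short vector and confirm selectivity with synthetic peptide on her capture resin. Persistent background would call for checking plastic and milk components. Only a loss of target binding would justify a longer spacer. Support for this approach is narrow and the mechanism is unresolved, so her own comparison must supply the verdict.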